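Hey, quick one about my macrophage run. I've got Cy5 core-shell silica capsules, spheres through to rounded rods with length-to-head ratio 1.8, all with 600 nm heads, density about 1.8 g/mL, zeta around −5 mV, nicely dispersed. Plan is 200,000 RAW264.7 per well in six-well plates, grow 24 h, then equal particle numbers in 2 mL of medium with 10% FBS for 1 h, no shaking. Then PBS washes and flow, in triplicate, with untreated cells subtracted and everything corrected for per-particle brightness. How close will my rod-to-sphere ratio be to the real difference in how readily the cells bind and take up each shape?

I'll start with how many particles actually reach the cells. Two millilitres in a six-well plate is about 2.1 mm deep. By Stokes' law, a 600 nm sphere at 1.8 g/mL settles roughly 0.7 mm in an hour at 37°C, while diffusion moves it only about 0.08 mm. Gravity therefore controls delivery.

Does shape change that enough to matter? Treating the longest rod as a cylinder with hemispherical ends, I get 2.2 times the sphere's volume but only about 1.35 times its drag. It falls roughly 1.6 times faster, or 1.15 mm per hour. About a third of the spheres arrive, against 55% of the rods. Neither supply runs out, so the gap lasts the whole hour. Saturated cells could compress it, but would also hide real shape preferences.

I'd expect your ratio to overstate the longest rods' advantage by roughly 1.6-fold, and less for shorter rods. Cells with no preference would give about 1.6, and neither brightness correction nor background subtraction removes that. I'd divide each signal by the delivered dose, using measured settling speeds, or gently spin all the particles onto the cells before timing uptake, at a dose below saturation.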